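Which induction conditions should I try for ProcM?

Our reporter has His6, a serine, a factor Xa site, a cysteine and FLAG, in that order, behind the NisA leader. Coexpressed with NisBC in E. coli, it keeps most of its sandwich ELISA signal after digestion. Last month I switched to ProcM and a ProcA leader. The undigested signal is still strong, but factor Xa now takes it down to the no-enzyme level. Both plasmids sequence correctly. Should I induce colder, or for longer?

Best answer: Before changing the induction, make the same construct with HA in place of FLAG.

You supplied the right leader, but ProcM has to work on what follows it, and that includes your tags. FLAG puts a dense, acidic patch beside the intended ring. NisBC can accept such a core while ProcM leaves it uncyclized, despite ProcM's tolerance of many natural cores. The more neutral HA can restore ring formation.

Express the HA and FLAG versions side by side, each with and without ProcM. Capture by His6, detect the other tag, and calculate percent resistance as 100 × digested signal / mock-digested signal. Mutating the serine and the cysteine separately to alanine should give background. A threonine version that keeps reduced resistance supports enzymatic closure.

If HA also stays at background, try a natural ProcA substrate. Look for 18 Da lost per dehydration, and confirm rings by fragmentation.

The evidence for this swap is narrow, and charge is only the likely explanation, so keep both tags in your comparison.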